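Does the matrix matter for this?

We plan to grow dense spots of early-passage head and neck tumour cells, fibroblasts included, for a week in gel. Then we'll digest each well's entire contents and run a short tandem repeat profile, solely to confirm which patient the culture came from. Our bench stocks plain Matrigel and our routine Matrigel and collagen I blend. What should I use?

Best answer. You have contractile cells sitting in a soft support for days, and if it offers fibres to pull, they may collapse it. With collagen, these fibroblasts can do so in about five days, probably through integrins. That spoils area measurements, which is why invasion assays use pure Matrigel and a stimulating medium.

Your answer, however, is in the DNA, and you are collecting everything in the well. A shrunken gel holds cells from the same patient as a flat one. Use your routine blend and normal medium, digest on day seven, and compare the profile with the patient's reference.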